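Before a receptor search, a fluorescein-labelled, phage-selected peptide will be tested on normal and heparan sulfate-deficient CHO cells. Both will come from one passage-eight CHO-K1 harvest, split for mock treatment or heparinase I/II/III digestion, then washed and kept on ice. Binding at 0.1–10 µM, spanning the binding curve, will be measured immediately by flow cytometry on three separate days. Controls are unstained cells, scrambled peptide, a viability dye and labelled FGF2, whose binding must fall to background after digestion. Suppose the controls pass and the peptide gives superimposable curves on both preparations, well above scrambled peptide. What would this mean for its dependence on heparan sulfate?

The interpretation rests on whether the two preparations really differ in heparan sulfate, and whether anything else could make their curves coincide. Harvesting comes first, because trypsin, if used, also cleaves syndecans and could strip both samples before digestion. However, a passing FGF2 control requires clear binding to mock-treated cells and its loss after heparinase. Accessible heparan sulfate was therefore present and then removed, and immediate measurement of cells kept on ice leaves little opportunity for replacement.

The heparinases also release oligosaccharides and leave short stubs on the core proteins. Soluble fragments could compete for peptide, but washing removes them, and competition would lower binding rather than preserve it. Stubs or newly uncovered sites could bind peptide without binding FGF2. To conceal a real dependence, though, they would have to replace the lost sites in both number and apparent affinity across a hundredfold concentration range on three days, which is implausible. Because that range spans the binding curve, saturation cannot be hiding a shift either.

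Fluorescein adds charge and a hydrophobic surface, and labelled peptides can accumulate in damaged cells, so a large nonspecific signal might swamp a difference. The much weaker scrambled signal argues against binding driven by the dye or by composition alone. Viability gating excludes leaky cells, while the cold suppresses endocytosis and the accompanying quenching of fluorescein in acidic compartments.

Chondroitin sulfate and sialylated glycans survive this digestion and remain possible partners, alongside proteins and lipids. That leaves the identity of the target open, but does not weaken the inference about heparan sulfate.

Superimposable curves would therefore mean, with high confidence, that the peptide's binding to CHO-K1 cells does not appreciably depend on heparan sulfate under these conditions. The receptor search can proceed without further controls.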